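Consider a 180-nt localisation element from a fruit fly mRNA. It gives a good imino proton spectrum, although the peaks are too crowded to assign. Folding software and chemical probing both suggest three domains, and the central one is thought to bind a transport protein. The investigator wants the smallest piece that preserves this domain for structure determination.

It is tempting to cut at predicted helix ends until the fold breaks. However, even probing-guided models can misplace helices, and a severed strand may mispair until a deeper cut removes it. A short fragment can therefore fold correctly where a longer one fails.

Record a full-length imino reference, then compare fragments lacking 10, 20, 30 and 40 nt at both ends under identical conditions, continuing to the target region. Treat any new peak as suspect. Flank peaks may disappear, but core peaks, provisionally those that any shorter fragment reproduces, must remain.

Next, recombine the primers to cut asymmetrically in 10-nt steps, going beyond the lengths that failed. Where neighbours bracket a change, fix one end and extend the shorter fragment one nucleotide at a time, even if both neighbours failed. A single terminal residue can decide the fold. Then try trimming the opposite end.

Keep the shortest fragment with every core peak and no extras, and confirm it by imino NOESY overlay and protein binding. Evidence for such sensitive ends is limited, but the fine scan tests your own case.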